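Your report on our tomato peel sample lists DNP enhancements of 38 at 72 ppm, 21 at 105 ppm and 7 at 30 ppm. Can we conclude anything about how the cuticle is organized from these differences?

Yes, tentatively. The pattern suggests that the polysaccharides are more accessible to the radical solution, while cutin forms hydrophobic regions polarized mainly by spin diffusion from outside.

1. The 38 at 72 ppm probably overstates the polysaccharide enhancement if the matrix contained glycerol, which overlaps here.
2. The 21 at 105 ppm comes mainly from anomeric carbons and is your best polysaccharide value.
3. The 7 at 30 ppm represents cutin methylenes, plus wax unless the peel was dewaxed.

The useful comparison is therefore 21 against 7. Proton spin diffusion would largely equalize components mixed within a few nanometers, so much of the aliphatic material is probably separated from the carbohydrate by tens of nanometers or more. However, peel includes cell walls beneath the cuticle, which could produce this contrast by themselves. Faster relaxation in the aliphatic regions would also lower their enhancement, so these numbers cannot establish layer order or thickness.

I would next record proton buildup curves at 105 and 30 ppm, with microwaves on and off, using delays of about 0.5 to 60 seconds. An aliphatic enhancement that rises with delay supports polarization relayed into radical-free domains, whereas fast buildup with consistently low enhancement points to relaxation. Repeating this on enzymatically isolated cuticle, before and after dewaxing, would show how much of the contrast belongs to the cuticle itself.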